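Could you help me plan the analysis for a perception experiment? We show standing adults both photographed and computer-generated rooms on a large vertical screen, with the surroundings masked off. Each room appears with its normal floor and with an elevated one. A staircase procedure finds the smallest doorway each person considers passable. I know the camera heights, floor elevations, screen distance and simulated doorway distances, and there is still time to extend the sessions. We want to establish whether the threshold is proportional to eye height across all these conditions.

The standard analysis divides threshold by camera height minus floor elevation, which assumes that people experience eye level at the vanishing point. In displayed rooms, their subjective eye height can be off by roughly a quarter in either direction. Perceived eye level may also rise with the floor, cancelling up to about half the elevation. You need to measure it for every person in every scene.

1. Add a block after the staircases. Present each room and floor combination again, keeping stance and viewing geometry identical and the doorway fixed at, say, 90 cm.
2. Ask participants to position a thin horizontal line where their eye level appears to be in the room.
3. Obtain six to ten settings per combination and average them. Begin half at the top and half at the bottom, randomize scene order, and include a blank screen to detect biases that have nothing to do with the rooms.
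4. Find h, the on-screen distance from the doorway base in that combination to the average setting. Compute H = hD/d, with D the simulated doorway distance and d the screen distance.
5. Separately note each setting's offset from the vanishing point. Eye level can move upward even as H decreases.
6. Divide each person's threshold A by their matching H, and also by geometric eye height. Use lengths throughout or visual angles throughout.
7. Compare each ratio across conditions within participants, with confidence intervals. Scaling predicts no change.
8. Divide the proportional change in A by the proportional change in each eye height. One means full scaling. With a restricted view, the geometric value may be only a third to a half.

Report both analyses. The evidence for subjective scaling is thin, and a nonsignificant difference with a wide interval won't establish it. Any leftover change could reflect floor texture or other size cues. Keep your large display, too, since an ordinary desktop monitor may produce no eye-height effect.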